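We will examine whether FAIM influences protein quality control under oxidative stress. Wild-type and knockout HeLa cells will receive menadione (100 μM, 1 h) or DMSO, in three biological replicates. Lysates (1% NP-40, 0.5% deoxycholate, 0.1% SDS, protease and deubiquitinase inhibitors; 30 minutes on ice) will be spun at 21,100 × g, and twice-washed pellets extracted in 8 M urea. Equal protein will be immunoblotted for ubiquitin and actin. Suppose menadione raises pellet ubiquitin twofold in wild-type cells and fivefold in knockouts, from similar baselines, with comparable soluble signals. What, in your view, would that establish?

The assay measures ubiquitinated protein that resists a mixed-detergent buffer and is recovered in urea. Some material can pellet without being aggregated, for example through association with chromatin or cytoskeleton, or as trapped lysate. To explain this result, though, that background would have to rise specifically in stressed knockouts. Both genotypes undergo the same extraction, their baselines are similar, and two washes remove most soluble carryover. Comparable soluble signals also argue against the pellet merely reflecting a larger pool of conjugates. Extraction background is therefore a poor explanation for a fivefold rise against a twofold one.

Provided that the difference is consistent across the three replicates, assessed as a genotype-by-treatment interaction, the experiment would establish that FAIM-knockout HeLa cells accumulate about 2.5 times as much detergent-insoluble ubiquitinated protein as wild-type cells after menadione. That is a standard biochemical indication of greater aggregation, and it supports a role for FAIM in protein quality control under oxidative stress.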